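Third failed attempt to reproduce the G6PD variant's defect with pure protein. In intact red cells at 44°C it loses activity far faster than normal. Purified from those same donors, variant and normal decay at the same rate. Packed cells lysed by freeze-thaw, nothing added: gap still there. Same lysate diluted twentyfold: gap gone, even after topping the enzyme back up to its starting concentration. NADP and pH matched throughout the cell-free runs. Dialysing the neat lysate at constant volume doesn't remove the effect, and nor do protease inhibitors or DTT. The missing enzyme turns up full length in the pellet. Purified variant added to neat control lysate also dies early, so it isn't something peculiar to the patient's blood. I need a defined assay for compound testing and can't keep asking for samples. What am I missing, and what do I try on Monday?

You're probably missing the crowding that haemoglobin provides. Your results point to a concentrated, nondialysable component of any red cell, and haemoglobin is there at roughly 300 mg/mL. Crowding favours aggregation of partly unfolded protein, so a variant can match normal in dilute buffer yet be lost faster in neat lysate. Haemoglobin could also act through direct contact, including coprecipitation when it is heat-damaged. Membranes or a less abundant protein are the next candidates.

On Monday, run 44°C time courses with both enzymes at matched concentration, NADP and pH, measuring activity and pelleted G6PD against unheated controls in each medium.

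1. Try Ficoll 70 and, separately, BSA at 0, 15, 100, 200 and 300 mg/mL. For the top Ficoll concentration, mix one volume of enzyme with three of 40% (w/v) stock. Ficoll slows pelleting, so dilute cooled samples to the same low Ficoll concentration before spinning.
2. Compare neat control lysate with the same lysate cleared of membranes by hard centrifugation. If the gap disappears, add washed ghosts back.
3. Run the same concentration series with purified haemoglobin. Prepare it from expired blood bank cells, removing endogenous G6PD by anion exchange, since commercial powder is largely methaemoglobin.

If both Ficoll and BSA restore the gap, crowding is sufficient. If only the proteins do, suspect nonspecific protein contacts, and if only haemoglobin does, use that.

Adopt the simplest condition that reproduces the lysate half-lives. If none does, fractionate the lysate and add fractions back at their original concentrations. Meanwhile, recombinant variant in blood bank lysate, with background activity subtracted or depleted, frees you from patient samples.

Concentrated protein, especially BSA, binds many compounds, so prefer Ficoll if it works and confirm hits in neat lysate.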